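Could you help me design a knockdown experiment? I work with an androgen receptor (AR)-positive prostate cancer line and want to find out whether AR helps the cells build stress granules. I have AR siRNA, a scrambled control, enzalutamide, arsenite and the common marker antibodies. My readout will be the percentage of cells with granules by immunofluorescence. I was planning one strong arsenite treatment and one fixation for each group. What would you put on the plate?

I would build the plate around enzalutamide plus mild arsenite, sampled over time. In LNCaP cells, AR siRNA delays assembly under that combination, with a lag at 30 and 60 minutes that fades by 75. Above about 100 µM arsenite, the lag disappears. Your strong treatment, or any single late fixation, would miss such an effect. The delay is not established in other prostate lines, so if you use one, this design will test it there.

First, transfect both groups and verify the knockdown. Pretreat with enzalutamide for 24 hours, starting at 10 µM, and then add 20 µM arsenite. The antagonist lowers the threshold for assembly, so the pair induces granules although neither does alone. This dosing works, but it is not a proven optimum.

Next, fix parallel wells at 30, 60 and 75 minutes after the arsenite goes in. Stain for G3BP1 together with YB-1 or YTHDF3, and compare the percentage of positive cells between groups at each time.

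Include vehicle and each agent alone, and make sure that only the combination gives granules in your scrambled controls. If arsenite is enough by itself, try lowering it first. If nothing gives granules, titrate arsenite with and without enzalutamide before deciding that your line is not sensitized. Keep your strong treatment as a positive control showing that both groups can form granules.

If you see a lag, repeat the series with an independent AR siRNA and check that the major granule proteins remain at control levels. This matters because the known delay rests on one siRNA and could be an off-target effect.

Base your answer on the early samples under the combined treatment. If the knockdown cells start behind and catch up, call it delayed assembly, and do not claim that granules require AR.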